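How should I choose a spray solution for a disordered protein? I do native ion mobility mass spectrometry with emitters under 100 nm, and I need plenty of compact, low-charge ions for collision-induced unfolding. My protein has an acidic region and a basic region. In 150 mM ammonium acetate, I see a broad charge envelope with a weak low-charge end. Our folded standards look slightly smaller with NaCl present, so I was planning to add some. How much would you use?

I would use none, and I would cut the ammonium acetate too. If attraction between those regions compacts your protein, salt will screen it. The chain opens in solution and sprays as more extended ions with more charge. Sodium adducts do too little to reverse that.

Begin by plotting charge along the sequence to confirm that opposite patches could meet. Then calculate each candidate's ionic strength, I = ½Σcᵢzᵢ², where c is an ion's concentration and z is its charge. Volatile ions count, so your present solution is already at 150 mM. Take the lowest value your protein tolerates, starting near 20 mM ammonium acetate. This is the decision that matters most.

Test any change of buffer chemistry separately. Tris-HCl may favour smaller conformers and phosphate somewhat larger ones, which ionic strength alone will not predict.

Hold emitter size and gentle source settings fixed, and collect mobility data for every charge state. Scale each collision cross section (CCS) distribution to unit area, multiply it by that state's fraction of the total intensity, and add the results. Compare the mean and compact fraction over replicates. Following only one peak would hide molecules moving to other charge states. For unfolding, isolate a strong, low-charge ion whose mobility shows it to be compact.

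To confirm that the change starts in solution, check that CCS hardly varies with sodium count within a charge state, and that a folded protein of similar mass does not expand. With spare material, look for slower NMR diffusion in salt. Coarse-grained simulations can also test the direction.

Those checks are worthwhile because this advice rests on one protein and does not extend to unfolding curves. Folded proteins, chains dominated by like-charge repulsion and specific metal binders may go the other way. Sprayed ions are also kinetically trapped, so they report relative population shifts, not exact solution structures.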